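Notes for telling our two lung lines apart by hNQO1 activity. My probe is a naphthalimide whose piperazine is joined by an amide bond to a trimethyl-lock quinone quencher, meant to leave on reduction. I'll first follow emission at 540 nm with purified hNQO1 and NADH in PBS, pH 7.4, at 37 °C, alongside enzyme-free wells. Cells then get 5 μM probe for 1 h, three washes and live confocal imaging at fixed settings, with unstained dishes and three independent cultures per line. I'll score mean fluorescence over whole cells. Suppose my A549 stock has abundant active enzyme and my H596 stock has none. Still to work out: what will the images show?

The obvious expectation is bright A549 and dim H596. hNQO1 reduces the quinone, the trimethyl lock closes to a lactone, and the naphthalimide is freed from its quencher. The purified enzyme should show this as rising emission at 540 nm, with little change in the enzyme-free wells.

That contrast could disappear if other cellular reductases opened the probe just as quickly in H596. They would have to rival an abundant enzyme that is very efficient at two-electron reduction of this kind of quinone. One-electron reductases mainly produce a semiquinone that oxygen reoxidizes in aerated cultures, and the amide resists hydrolysis, so I expect only modest background in an hour. The released amine may collect in acidic vesicles and look punctate, but whole-cell averaging includes that signal wherever it settles.

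The straightforward reading holds. A549 should show clear green to yellow-green intracellular fluorescence, while H596 should stay near or somewhat above its unstained level. Background-subtracted means should separate the lines in all three cultures.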